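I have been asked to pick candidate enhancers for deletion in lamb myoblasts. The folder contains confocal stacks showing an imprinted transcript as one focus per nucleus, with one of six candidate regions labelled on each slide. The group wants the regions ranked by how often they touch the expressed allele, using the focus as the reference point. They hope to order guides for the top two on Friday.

The ranking depends on that focus being at its gene, and none of these channels shows the gene. RNA can collect micrometres from either allele, so I could send everyone off to delete a region that merely neighbours a pool of released transcript.

I need fresh slides of these myoblasts, including an RNase control. I'll detect the RNA in undenatured cells with a biotinylated probe and tyramide, then permeabilize again, denature and add a differently coloured probe for the gene's DNA. In nuclei showing both alleles, I'll calculate d = √(Δx² + Δy² + Δz²), in micrometres, between the centres of the focus and the nearer allele. Our resolution suggests a cutoff of about 1 µm.

If foci consistently pass, I'll let them identify the active copy and score contacts from its DNA signal. If many fail, I need another validated tag, since the nearer allele may not be the source. For Friday, I can offer only proximity to the RNA focus, so the guide order should wait.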